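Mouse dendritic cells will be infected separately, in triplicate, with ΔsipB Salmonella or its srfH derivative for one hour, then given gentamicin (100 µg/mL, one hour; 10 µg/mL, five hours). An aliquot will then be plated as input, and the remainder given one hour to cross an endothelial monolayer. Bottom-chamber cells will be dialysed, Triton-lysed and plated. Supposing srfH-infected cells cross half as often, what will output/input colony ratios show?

Let's write down what the ratio contains. Input colonies count the live bacteria in the cells just before migration. Output colonies count those carried across and recovered. So the ratio is the fraction of infected cells that cross, weighted by their bacterial load and multiplied by survival and recovery after the input sample.

If we got a misleading answer with tidy controls, where could it have entered? One candidate is that the strains persist differently inside dendritic cells. But we take input after the infection and all six hours of gentamicin, so differences in uptake, killing or growth up to then are already in each strain's denominator. Only the migration hour and subsequent handling are uncorrected. To erase or mimic a twofold effect, one strain would have to gain a full doubling on the other, or suffer an extra 50% loss, in that short window. That is unlikely for such closely related strains, and both lack SipB, which removes the main route to rapid host-cell killing.

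The other step that input cannot see is the processing of the bottom chamber. Residual gentamicin could kill bacteria once Triton releases them, or we could lose cells during dialysis. However, dialysis lowers the antibiotic concentration before lysis, Salmonella tolerates ordinary Triton lysis well, and both strains receive the same handling. A shared proportional loss would lower both ratios while leaving their comparison intact. We would need a strain-specific loss to be misled, and nothing here suggests one.

We should therefore expect the srfH derivative's output/input ratio to be about half that of the ΔsipB parent. If the parent gave 10%, for example, the derivative would give about 5%. The absolute percentages depend on recovery, but the twofold difference is a fair reading of how often the infected cells crossed.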